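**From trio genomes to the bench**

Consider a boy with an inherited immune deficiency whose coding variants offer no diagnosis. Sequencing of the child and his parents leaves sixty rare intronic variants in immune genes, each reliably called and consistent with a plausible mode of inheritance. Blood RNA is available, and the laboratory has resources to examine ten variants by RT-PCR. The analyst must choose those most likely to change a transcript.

A single ranking serves this task badly. SpliceAI often underrates branchpoint disruption, sometimes assigning zero, so greater leniency cannot restore every missed variant. Location must provide its own route to the bench.

The analyst compares all sixty variants with combined experimental and computational branchpoint maps. A substitution or deletion is retained if it alters a branchpoint or the two nucleotides preceding it in the transcript. When BPHunter is used, the minimum score is 3 out of 10. Removal of the motif and changes at the branchpoint or −2 rank highest, particularly at an intron's only site. Conservation is not required.

Variants that generate an acceptor dinucleotide between the branchpoint and the natural acceptor form another class, whatever the new site's strength.

Both classes receive a share of the ten assays, reflecting segregation and clinical fit, and keep it regardless of SpliceAI score. General predictions fill the remainder. Assays must detect skipping as well as retention, and many will be negative. Because sensitivity is not firmly established, known variants of each class should be included as pipeline controls.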